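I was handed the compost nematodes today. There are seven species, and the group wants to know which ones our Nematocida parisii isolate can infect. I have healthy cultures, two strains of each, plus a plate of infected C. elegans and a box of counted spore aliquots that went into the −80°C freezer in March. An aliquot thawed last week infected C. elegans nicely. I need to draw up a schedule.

The box is tempting, but frozen spores can stop infecting a marginal host while still infecting C. elegans, so last week's check cannot vouch for a negative. I'll expand the infected culture, have larvae waiting, and purify, filter, count and plate in one day, at equal doses with permissive and spore-free controls. No species gets written down as "no infection detected" until it has faced never-frozen spores. The evidence for this loss is slim, but I can check by testing one preparation on my least susceptible confirmed host before and after storage.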